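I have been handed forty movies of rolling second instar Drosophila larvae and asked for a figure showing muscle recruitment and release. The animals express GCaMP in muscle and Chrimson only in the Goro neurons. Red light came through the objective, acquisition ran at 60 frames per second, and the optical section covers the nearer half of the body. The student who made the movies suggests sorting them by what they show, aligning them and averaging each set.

Larvae roll toward the side receiving nociceptive input, and a section through half the body shows only one phase of the traveling contraction. When light from the objective excites nociceptors, those facts combine to put contracting muscles in view about four times out of five. In that case I would worry about having enough material for the release panel.

These animals, however, have Chrimson only in Goro. The light drives command neurons downstream of the nociceptors, so it is not delivering a one-sided nociceptive trigger. Goro activation can yield both views. I have no reason to change the stimulus or request six times as many rolls, and the student's plan is sound.

I will sort the movies into contracting and relaxing sets and give the actual counts in the legend. Each roll gets aligned by (t − t0)/T, with t0 marking the centered ventral midline of a middle segment and T one full rotation. Then I will average the contracting set for recruitment and the relaxing set for release.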